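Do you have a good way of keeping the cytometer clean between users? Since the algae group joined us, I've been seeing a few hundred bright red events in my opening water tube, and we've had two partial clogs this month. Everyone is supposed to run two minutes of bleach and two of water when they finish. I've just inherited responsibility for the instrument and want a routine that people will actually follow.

I'd make each booking end with a recorded water tube that has to pass, because people follow a routine better when the result has their name on it. The red events are probably chlorophyll from algae, which you can confirm by comparing them with one of that group's samples.

Tape this to the instrument, after checking the fluids against the manual:

- Filter samples through 35 to 40 µm mesh just before running.
- After algae, run the manufacturer's detergent cleaner for five minutes, then water, since bleach alone can leave sticky residue.
- Everyone finishes with two minutes of fresh 10% household bleach and two of water, on high flow.
- Record a fresh water tube for one minute in a shared template. If it fails, clean again, and report a second failure.

Start with a full long clean, then set the pass limit from that baseline, perhaps ten events a minute in the red gate. Build ten minutes of cleaning into bookings, keep strainers and solutions beside the instrument, and put algae last in the day where possible.

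If the evening water passes but the morning tube fails, try fresh water in a new tube. Persistent events suggest deposits loosening overnight or growth in the fluidics, so soak the flow cell, clean the sheath tank and replace its filter.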